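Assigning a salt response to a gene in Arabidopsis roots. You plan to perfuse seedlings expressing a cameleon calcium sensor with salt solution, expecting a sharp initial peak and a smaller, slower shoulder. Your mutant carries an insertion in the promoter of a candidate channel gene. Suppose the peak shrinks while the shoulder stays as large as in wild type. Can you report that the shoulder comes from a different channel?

Not from this line alone, because a promoter insertion may leave some gene function in the cells you record. The warning comes from C. elegans AFD neurons, where a late CO2 response grows in a tax-2 promoter mutant but disappears from recordings of the null. Leftover function is the likely explanation, although the null's dim sensor or other strain differences could be responsible. For roots, this is a reason to check your allele as follows.

1. Obtain a true null and image it alongside the insertion line. This step matters most, since more replicates of the insertion line cannot show what happens without the gene.

2. Cross the same sensor into both mutants. Keep faint seedlings and genotype them. If sensor expression depends on the gene, choosing bright ones may discard your nulls.

3. Give each mutant wild-type controls at matching settings, and spread the recordings over several days. A longer exposure may make a faint line recordable, but do not assume that it restores sensitivity to a small shoulder.

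4. Set a window for each phase from wild-type traces. Calculate (Rf − R0)/R0 for each, with R0 as the YFP/CFP ratio before salt and Rf as the ratio in the window. A single average would blur the two phases together.

5. If the shoulder vanishes in a dim null, record all three genotypes in the same sessions. Include wild type dimmed to the null's signal at the same exposure.

6. If dimmed wild type loses the shoulder too, the recording cannot answer the question. First try a brighter sensor on a promoter independent of the gene.

7. If dimmed wild type keeps it, treat the loss as biological. Test its source by restoring the gene in the recorded cell type, because background or gene loss elsewhere could also remove it.

Report that the shoulder can occur without this channel only if it survives in the null.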